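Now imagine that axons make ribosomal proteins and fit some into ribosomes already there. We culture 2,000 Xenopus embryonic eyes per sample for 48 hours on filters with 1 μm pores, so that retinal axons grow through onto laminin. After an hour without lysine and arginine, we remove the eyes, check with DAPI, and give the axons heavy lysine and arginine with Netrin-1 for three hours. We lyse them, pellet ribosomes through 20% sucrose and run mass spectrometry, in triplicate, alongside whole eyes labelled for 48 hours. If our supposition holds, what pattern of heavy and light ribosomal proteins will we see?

The mass spectrometer reports, for each protein in the pellet, how much was made during labelling relative to how much existed before. Axonal ribosomes were assembled earlier in the cell body and start entirely light. Without local incorporation, they would stay essentially light even if axons made free ribosomal proteins, because small free proteins largely remain above the sucrose.

Contaminating cell bodies could supply heavy ribosomes through ordinary nucleolar assembly. However, the eyes are removed before the label is added, 1 μm pores largely exclude cell bodies, and DAPI checks for stragglers. Enough intact cells would have to escape all three to contribute measurable new ribosomes in three hours, which is unlikely. They would also label proteins broadly across both subunits, giving a recognizably different pattern.

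Unfinished chains are another source, since they pellet with the ribosomes translating them. Each ribosome holds at most one, and any single ribosomal protein accounts for only a small share of translation, so this background should be roughly a few tenths of a percent or less. It matters for trace signals, but would not explain labelling of several percent. Such chains would favour N-terminal peptides and be released by puromycin.

If the supposition holds, the axonal pellet should contain a nearly complete set of predominantly light ribosomal proteins, with a reproducible subset also showing heavy peptides, probably as a minor fraction of each. That subset should favour proteins whose messenger RNAs are translated in axons and which occupy accessible, exchangeable sites on the ribosome surface. Deeply buried proteins added early in assembly should stay light. Whole eyes should show much stronger and more uniform labelling across both subunits, although old ribosomes and yolk-derived amino acids will leave some light signal. The informative contrast is selective labelling in axons against broad labelling in eyes.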